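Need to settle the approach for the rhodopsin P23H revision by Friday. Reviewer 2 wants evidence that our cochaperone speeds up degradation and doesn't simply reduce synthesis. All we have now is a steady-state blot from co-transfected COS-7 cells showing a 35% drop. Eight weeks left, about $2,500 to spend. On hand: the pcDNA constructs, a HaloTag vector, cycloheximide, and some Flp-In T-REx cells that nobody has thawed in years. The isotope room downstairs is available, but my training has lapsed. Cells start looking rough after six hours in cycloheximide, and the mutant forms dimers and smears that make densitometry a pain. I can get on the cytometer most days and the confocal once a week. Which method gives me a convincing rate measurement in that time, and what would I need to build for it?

I'd do a HaloTag pulse-chase by flow cytometry in transiently transfected COS-7 cells. It follows only protein made before the chase, needs no cycloheximide and avoids quantifying smears.

Build P23H and wild-type rhodopsin with HaloTag on the cytosolic C terminus. Use a moderate promoter such as SFFV U3 and check its strength in COS-7, since CMV-driven substrate may saturate ER-associated degradation and shrink the rate difference. The cochaperone can stay in pcDNA. Cloning, fluorescent ligand and blocker should fit within your budget.

- In weeks 1 and 2, clone the fusions and book your isotope refresher as insurance.
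- In week 3, confirm on the confocal that P23H-Halo is retained in the ER, and check that the cochaperone still lowers its level. Start with 50, 100 and 250 ng of reporter per six-well well, plus cochaperone or empty vector and a little GFP plasmid for gating, keeping total DNA constant. Before adjusting the cochaperone, settle on a quantifiable reporter dose where going lower no longer increases the percentage drop.
- In weeks 4 to 6, run a pilot and three or four independent chases, leaving two weeks spare.

At 24 hours after transfection, label for 15 to 30 minutes with about 100 nM JF646 HaloTag ligand. Wash, then chase in 10 µM 7-bromoheptanol so residual dye cannot label new protein. Sample at 0, 2, 4, 6, 9 and 12 hours, adjusting after the pilot. Staggering the labeling lets you harvest everything together.

Subtract the background from cells blocked before labeling, normalize each condition to its own time zero, and compare fitted rate constants across experiments. If degradation explains the whole 35% drop, expect a rate about 1.5 times faster. Include a proteasome inhibitor at early time points and HaloTag alone to measure dilution by growth.

Run one chase on a fluorescence gel too, because flow also counts cleaved tag and aggregates. Warm those samples at 37°C, since boiling aggregates rhodopsin.

If the fusion loses the cochaperone effect in week 3, switch to a sulfur-35 pulse-chase with your existing constructs, which also measures synthesis directly. A four-hour cycloheximide chase is useful support but may be too short alone. Leave the Flp-In cells frozen, as making validated lines could consume most of your eight weeks.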